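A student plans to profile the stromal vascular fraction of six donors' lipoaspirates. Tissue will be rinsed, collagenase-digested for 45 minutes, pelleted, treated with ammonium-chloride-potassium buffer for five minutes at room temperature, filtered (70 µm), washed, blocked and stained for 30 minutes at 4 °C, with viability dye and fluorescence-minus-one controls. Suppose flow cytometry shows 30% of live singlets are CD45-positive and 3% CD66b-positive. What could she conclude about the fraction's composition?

Let's follow the cells from the aspirate to the plot. We start with fat plus surgical blood, and rinsing carries most of the blood away. Could what remains account for the leukocytes? Blood leukocytes are roughly 60% granulocytes, so even if every CD66b-positive cell came from blood, we would attribute only about five of the 30 percentage points to it. That could matter for the origin of the granulocytes, but it leaves the overall picture intact.

Next we digest and spin. Adipocytes float off, as intended, while some cells stay in undigested matrix and some lipid-laden macrophages may float too. This limits extrapolation to intact fat, but her question concerns the fraction we recover.

Then we add the lysis buffer, where we might worry about losing nucleated cells. Red cells burst quickly because their abundant anion exchanger and carbonic anhydrase drive ammonium chloride accumulation and swelling. Leukocytes and stromal cells tolerate this much longer, and five minutes is an ordinary exposure. To turn a true 40% leukocytes into 30%, we would have to lose over a third of them while sparing everything else. That is unlikely here, and modest losses shared across populations barely move the percentages.

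Finally, the filter retains clumps while passing single cells, and washing removes residual buffer and debris. Cold staining limits further change, the viability gate excludes damaged cells, and the fluorescence-minus-one controls set the boundaries. Lysis actually helps our denominator, since surviving red cells could otherwise count as live CD45-negative events.

She can conclude that about 30% of the recovered live stromal vascular cells are leukocytes and about 3% are granulocytes, probably mostly neutrophils. With the CD66b events inside the CD45 gate, that is a tenth of the leukocytes. The other 70% are presumably mainly stromal, endothelial and perivascular cells, which would need further markers to separate.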